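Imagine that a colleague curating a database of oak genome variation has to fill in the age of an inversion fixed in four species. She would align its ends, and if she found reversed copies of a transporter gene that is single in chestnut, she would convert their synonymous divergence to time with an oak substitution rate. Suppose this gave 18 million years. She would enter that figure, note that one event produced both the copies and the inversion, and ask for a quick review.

Review: The calculation estimates when the transporter duplicated, and the entry needs a separate basis for the inversion. Chestnut cannot supply it. A duplication after the oak and chestnut lineages parted, followed by an inversion between the copies, would leave the same pattern as a single event.

In fixed Drosophila inversions, breakpoint copies can be the older feature, making the inversion seem older than it is. The support for this gap is limited to synonymous divergence within one gene pair. Whether oaks behave likewise is unsettled, so she should leave both histories open.

She should locate the four carriers on a dated oak tree and read off two ages: their common ancestor, and their separation from the closest species without the inversion. The origin normally lies between these. If that closest species has orthologs of both transporters side by side, the duplication came first, but one copy there would settle nothing.

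She should delete the single-event note and enter the species interval. The 18-million-year figure stays as a working estimate if it fits, and moves to a separate duplication field if it is clearly older.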